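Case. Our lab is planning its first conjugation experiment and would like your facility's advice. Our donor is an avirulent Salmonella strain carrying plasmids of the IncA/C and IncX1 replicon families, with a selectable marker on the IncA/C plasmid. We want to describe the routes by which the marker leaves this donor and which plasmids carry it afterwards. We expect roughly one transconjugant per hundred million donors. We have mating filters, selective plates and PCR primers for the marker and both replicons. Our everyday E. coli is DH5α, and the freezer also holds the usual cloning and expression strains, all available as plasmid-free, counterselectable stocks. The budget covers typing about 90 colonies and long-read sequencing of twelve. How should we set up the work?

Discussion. A frequency of one in a hundred million suggests that the IncA/C plasmid does not transfer efficiently by itself. The marker may leave through rare events, such as fusion with IncX1, transposition onto it, or mobilization by its machinery. The design must preserve that variety.

The obvious plan is a large mating into DH5α. Restriction and homologous recombination are small concerns there, since its known genotype disables both EcoKI restriction and RecA. However, a colony appears only if the incoming molecule establishes itself in that host. Large fusions and smaller marker-bearing IncX1 derivatives could establish with different success in different strains. Ninety DH5α colonies might therefore show one dominant route that reflects the recipient, and further sequencing would not expose the bias. Laboratories report conflicting results on this recipient effect and its size is uncertain, but the question concerns the donor, and other recipients are already in the freezer.

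Rarity also makes repeated sampling of one event plausible. An early rearrangement in a donor culture, or onward transfer on the filter, could supply most colonies from a mating. The unit of replication should therefore be the independently grown donor culture.

Spontaneously resistant donors could be as frequent as true transconjugants under single-drug counterselection, and they would be positive in all three PCRs. Colonies therefore need confirming as E. coli, for which a spot indole test is sufficient and costs almost nothing.

The recommended setup is ten donor cultures grown from separate colonies, each split among filter matings with DH5α, HB101 and a B strain such as BL21. Each mating should contain about a billion donors or more, giving roughly ten colonies at the expected rate. Three confirmed colonies per mating provide 90 for marker and replicon typing. The twelve long-read samples should cover each PCR pattern in each recipient, drawn from different cultures where possible, with spare slots given to isolates carrying both replicons, since PCR cannot distinguish fusion from coexistence.

Structures recurring across hosts can be attributed to this donor with reasonable confidence, while those confined to one should be reported as possibly dependent on the recipient.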